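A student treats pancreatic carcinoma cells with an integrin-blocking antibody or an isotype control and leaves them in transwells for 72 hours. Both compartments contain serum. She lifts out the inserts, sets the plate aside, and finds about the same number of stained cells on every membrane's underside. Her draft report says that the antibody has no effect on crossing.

**Why is her conclusion premature?**
Cells can cross and then drop off, especially during long incubations with serum on both sides. An antibody that loosens attachment could increase their number without changing the stain.

**What should she measure?**
She should count cells on each well floor and viable cells floating above it. After scaling floor and membrane counts to their respective areas, she should add all three populations.

**What if only the lower-well count rises?**
More cells have accumulated past the membrane. She must check division and death before crediting increased crossing.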